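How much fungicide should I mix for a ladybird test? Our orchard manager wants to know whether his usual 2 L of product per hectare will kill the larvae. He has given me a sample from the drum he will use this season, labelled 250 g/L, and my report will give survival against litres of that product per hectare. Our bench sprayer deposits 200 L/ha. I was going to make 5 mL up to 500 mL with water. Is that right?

Divide the product rate by the spray deposit, then multiply by your batch volume. Here, 2 ÷ 200 × 500 mL gives 5 mL of product made up to 500 mL, so your recipe is right.

Chemical assay becomes important when results are expressed per gram of active ingredient. A pack can hold appreciably more or less than its label states, which shifts all the calculated doses together. Your result, however, is in litres of product, from the very drum that will be used in the orchard. The 250 g/L never enters your calculation, and whatever the true strength is, the larvae and the trees get the same material. You can go ahead without an assay.

Mix the product well before measuring it, prepare the dilution fresh and keep it stirred. Confirm the deposit by promptly weighing sprayed discs before, during and after the run, aiming for 2 µL/cm². Include larvae sprayed with water as controls, record the lot number, and report survival at the product rate you applied.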